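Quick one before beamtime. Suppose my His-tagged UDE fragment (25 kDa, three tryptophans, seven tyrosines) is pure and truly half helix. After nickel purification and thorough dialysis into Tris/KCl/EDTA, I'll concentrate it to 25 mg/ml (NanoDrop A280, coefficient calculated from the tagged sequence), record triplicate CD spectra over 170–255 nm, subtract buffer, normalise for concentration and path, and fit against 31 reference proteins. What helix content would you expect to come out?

The fit compares my absolute spectrum with those of reference proteins, so any scaling error passes almost directly into the helix estimate. I'll start with concentration. Three tryptophans and seven tyrosines give about 26,900 per molar per centimetre, so 25 mg/ml corresponds to an A280 near 27 per centimetre, within a NanoDrop's short-path range. Aromatic environments differ between proteins, but calculated coefficients for tryptophan-containing ones are usually good to roughly 5%. The tag is counted, the protein is pure and dialysis removes imidazole. Turning 50% helix into 40% would take an error near 20%, whereas I expect a shift of only two or three points.

Path length doesn't cancel against the references either. At this concentration I need a cell only a few micrometres thick, where being one micrometre out would matter. Such calcium fluoride cells are routine at synchrotron CD beamlines, though, and using the interferometrically measured path should keep the error to a few percent.

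Then there is the buffer. Chloride, Tris and EDTA absorb in the far ultraviolet, and subtraction cannot restore lost photons. In a millimetre cell that would ruin the short wavelengths, but a path some two hundred times shorter makes ordinary concentrations tolerable. I might lose the region below roughly 175–180 nm, depending on the KCl concentration, but the helix bands near 192, 208 and 222 nm should remain sound, and they carry the information I need.

I would expect about 50% helix, roughly 45–55%, since helix is the component these fits recover best. I'd use the dialysate as the blank in the same cell, normalise with the measured path and trim any wavelengths where the detector voltage exceeds the beamline's limit.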